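An interaction can fade when it is tested outside the assembly that normally supports it. Some plasma antibodies neutralise HIV through a sugar site on its envelope, yet are poorly captured by the isolated envelope subunit. Possibly they prefer the complete structure, or the subunit's sugars differ. Failed capture then gets misread as absence of those antibodies.

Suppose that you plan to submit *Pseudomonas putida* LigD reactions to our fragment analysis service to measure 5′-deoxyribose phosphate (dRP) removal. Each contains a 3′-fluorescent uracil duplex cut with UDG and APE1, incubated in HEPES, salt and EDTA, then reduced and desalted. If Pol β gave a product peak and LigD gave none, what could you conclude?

That negative would also come from an incomplete structure, which may lack contacts needed for recognition. Your DNA, with a one-nucleotide gap beside the dRP, resembles the lone subunit, while a filled nick resembles the assembled envelope. You could conclude only that LigD fails on the open gap under these conditions. Declaring it lyase-free might discard a real activity.

*Bacillus subtilis* LigD needs the gap filled before it detectably releases dRP, although the chemistry is metal-independent. Pol β does not, so it cannot control for this. The requirement remains a suspicion for your enzyme.

Please include reactions with 0.6 mM MnCl₂ and no excess EDTA, with and without 10 µM templated nucleotide, or submit a pre-filled nick carrying a dangling dRP. Titrate enzyme around 60 nM, and ask us to count adenylated and sealed peaks as product too.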